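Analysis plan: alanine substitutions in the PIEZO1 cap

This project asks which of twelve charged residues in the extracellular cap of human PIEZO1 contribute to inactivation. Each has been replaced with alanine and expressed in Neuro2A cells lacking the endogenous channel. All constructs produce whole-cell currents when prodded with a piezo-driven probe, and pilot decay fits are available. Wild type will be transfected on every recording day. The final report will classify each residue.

The customary design would rank the probe-evoked time constants and follow up only the outliers. We will not use that filter, because it can discard real defects. Force declines as an indented cell relaxes, and the resulting deactivation probably makes poorly inactivating mutants resemble wild type. Larger samples cannot correct this.

Cell-attached pressure clamp will be the primary assay for all twelve mutants. Patches held at −60 mV in high potassium will receive 500 ms suction steps spanning −5 to −80 mmHg. The first endpoint is peak current divided by end-of-step current, averaged over three near-saturating pressures selected from each construct's activation curve.

The second endpoint, which guards against patch adaptation, is availability. It equals the −60 mmHg peak directly following 500 ms at −20 mmHg, divided by the fully recovered peak.

Normal inactivation requires both endpoints to match same-day wild type statistically. Mutants with probe data alone will be classed as unresolved. Since published experience is not uniform, the analyst will check for masking by plotting each mutant's effect under one stimulus against the other.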